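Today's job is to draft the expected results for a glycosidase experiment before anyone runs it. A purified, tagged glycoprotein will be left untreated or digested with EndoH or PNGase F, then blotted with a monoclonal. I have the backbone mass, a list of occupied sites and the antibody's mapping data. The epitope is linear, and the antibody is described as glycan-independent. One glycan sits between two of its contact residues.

Band positions are easy enough, but I also have to ask whether the antibody will still see each product. That glycan between the contacts matters most. PNGase F leaves aspartate where the glycosylated asparagine was, so the uncovered epitope has a charge it didn't have before. Not needing the sugar says nothing about tolerating that.

Unless I find a demonstration of binding after digestion, I'll show a dashed box at backbone mass, captioned to say that the protein is there but may go undetected.

EndoH needs its own prediction because the asparagine survives. I'll draw that lane as visible, smeared downward for mixed glycans or barely shifted for complex ones. I need to ask which cells made the protein.

I'll also request a total-protein stain, an enzyme-only lane and a duplicate tag blot. Seeing the product by stain and tag would let us attribute an empty lane to recognition.

I should word this as a risk, since the evidence is slim and some antibodies improve after digestion. Matched asparagine and aspartate peptides would test my explanation.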